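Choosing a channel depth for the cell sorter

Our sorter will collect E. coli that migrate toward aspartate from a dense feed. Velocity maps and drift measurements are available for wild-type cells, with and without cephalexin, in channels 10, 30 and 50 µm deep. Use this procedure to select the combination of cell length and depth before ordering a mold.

The usual approach is to pick the best drift and credit the geometry. However, cephalexin elongation can also boost Antigen 43 adhesion, potentially changing the ranking.

1. Screen both feeds for aggregates at peak density and residence time, because freely swimming dilute cells can still stick when crowded.
2. Where Antigen 43 produces aggregates, switch both feeds to Δflu to remove it.
3. Confirm parental flow and chemotaxis without drug, and normal, dispersed swimming with it, so the replacement is trustworthy.
4. Rank the designs again at equal volume fraction before ordering, since the earlier winner may change.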